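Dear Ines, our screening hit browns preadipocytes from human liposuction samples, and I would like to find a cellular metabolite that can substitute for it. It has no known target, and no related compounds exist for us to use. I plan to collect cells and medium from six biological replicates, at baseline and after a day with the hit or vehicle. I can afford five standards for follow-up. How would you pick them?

The usual first move is to buy the five largest increases in the cell extracts. That can lose the compound you want. In human preadipocyte cultures, a metabolite can decrease within treated cells while increasing in the medium, and still brown cells when supplied. Intensity thresholds can also erase its weak medium peak.

Control the false discovery rate, remove medium ingredients and changes driven by medium alone, and keep the remaining cellular changes in both directions.

Ordinarily I would favor those absent with an inactive relative of the drug. Since you have none, go to the raw medium files. Extract each candidate's mass at its retention time and compare peak areas between hit and vehicle, including peaks beneath the software's cutoff. Put those that rise in the medium first. The error rate of this fallback ranking is unknown, so save the rest of the list.

Order the top five, whichever way they move inside the cells. Titrate each with vehicle and your hit as controls, and measure both browning and viability.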